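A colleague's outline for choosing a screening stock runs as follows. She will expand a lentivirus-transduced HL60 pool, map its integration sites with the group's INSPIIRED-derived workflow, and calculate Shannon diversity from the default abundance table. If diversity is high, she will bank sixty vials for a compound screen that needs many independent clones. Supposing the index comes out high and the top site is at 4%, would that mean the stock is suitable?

Not by itself. In HL60, the default 95% BLAT identity cutoff can nearly delete a dominant site, leaving a diverse-looking remainder. Shear-length counts can also shrink large clones, further inflating diversity. She should refilter at 95%, 80% and no cutoff and inspect sites that jump. She should also compare counting methods and run the complete IS-Seq package, libraries included, since her workflow can miss a site at every cutoff. If the leading sites stay put, she can bank. Otherwise, she should recalculate from IS-Seq, counting large clones by unique molecular identifiers or, failing that, reads.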